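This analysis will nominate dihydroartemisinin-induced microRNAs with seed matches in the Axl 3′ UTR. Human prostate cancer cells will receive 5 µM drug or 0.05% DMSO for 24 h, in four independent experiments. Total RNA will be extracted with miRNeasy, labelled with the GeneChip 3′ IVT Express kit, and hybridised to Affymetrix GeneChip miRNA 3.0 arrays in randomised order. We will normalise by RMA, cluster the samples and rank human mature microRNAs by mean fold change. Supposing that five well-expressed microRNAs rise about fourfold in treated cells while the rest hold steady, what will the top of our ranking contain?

The top of the ranking will contain mostly noise and cross-hybridisation, and the five induced microRNAs will probably be missed. The 3′ IVT Express kit primes reverse transcription with oligo(dT), so it copies polyadenylated transcripts. Mature microRNAs lack poly(A) tails and will go essentially unlabelled, even though miRNeasy recovers them. RMA will still return fold changes, and drug-induced shifts in mRNA could even produce reproducible signals that separate the groups, so neither replication nor clustering would validate the list. We should instead label the RNA with FlashTag Biotin HSR, which tails and tags small RNAs directly. The five should then lead the ranking, ready for RT-qPCR confirmation and Axl seed matching.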